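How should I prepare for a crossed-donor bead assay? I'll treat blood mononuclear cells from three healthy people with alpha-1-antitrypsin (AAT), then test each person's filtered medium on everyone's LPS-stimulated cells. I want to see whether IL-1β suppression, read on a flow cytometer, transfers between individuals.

Choose native Zemaira as your AAT and protect it from oxidants. Its filtrate lowers IL-1β release within and between donors. With oxidized Zemaira, Prolastin, recombinant or affinity-purified material, expect no detectable suppression anywhere in your grid, whatever the instrument. Free Cys232 is the likely but unproven reason, so even thiol-rich replacements need a side-by-side pilot. Make your filtrates with 4 mg/ml Zemaira, 30 serum-free minutes and a 3 kDa cutoff, include a no-cell control, and compare each pairing with its own PBS control.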